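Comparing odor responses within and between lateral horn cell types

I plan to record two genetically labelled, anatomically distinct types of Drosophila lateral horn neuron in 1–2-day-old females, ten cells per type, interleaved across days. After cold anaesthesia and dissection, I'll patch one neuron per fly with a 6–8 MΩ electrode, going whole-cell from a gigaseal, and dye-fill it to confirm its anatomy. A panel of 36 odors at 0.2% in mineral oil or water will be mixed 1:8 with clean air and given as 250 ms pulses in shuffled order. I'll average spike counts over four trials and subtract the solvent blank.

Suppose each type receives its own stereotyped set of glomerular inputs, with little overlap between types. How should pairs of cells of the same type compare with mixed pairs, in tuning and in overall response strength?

Following the signal from the vial, the first loss is in delivery. Odors at the same liquid dilution give very different vapor concentrations, and some will stick to tubing during a 250 ms pulse. Those losses are shared by both types, however. They would erase the comparison only if the panel barely activated one type's glomeruli, which is unlikely with 36 reasonably diverse odors. Shuffling keeps carryover from attaching consistently to one odor.

Next, synaptic input becomes spikes, and subthreshold responses and much of the inhibition get left behind. Cells with identical inputs can also differ in gain because of intrinsic excitability, dissection or whole-cell dialysis. This mainly scales responses and trims the weakest ones. It would have to silence cells or reorder their preferred odors to hide distinct input sets, which is unlikely in stable recordings. It will add more scatter to total spike counts than to tuning, and interleaving keeps day effects from tracking type.

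Finally, spikes reach the soma attenuated and can be only a few millivolts tall. Missing more of them in one type would create a false difference in strength. Their fast rise usually makes them distinguishable from synaptic potentials, so checking detection against raw traces for each type should be enough.

Same-type pairs should have clearly more similar tuning, with higher correlations across the 36 odors than mixed pairs. Mixed pairs need not be uncorrelated, since one odor often activates several glomeruli. Same-type pairs should also tend to be closer in overall strength, but that contrast depends on whether the types differ in mean drive, and distinct inputs can sum to similar totals. Use correlation for tuning and mean blank-subtracted spike count for strength, so that the two stay separate. Your design should show the expected stereotypy as it stands.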